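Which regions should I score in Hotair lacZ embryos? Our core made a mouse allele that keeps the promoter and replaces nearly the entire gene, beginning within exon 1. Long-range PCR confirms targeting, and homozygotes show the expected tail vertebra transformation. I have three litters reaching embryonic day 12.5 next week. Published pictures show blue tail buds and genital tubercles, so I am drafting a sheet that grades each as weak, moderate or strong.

The natural first move is to copy the published pattern, but you should expect little or no specific staining. That pattern belongs to a smaller replacement beginning in exon 2. Your design matches the near-complete replacement, which fails as a reporter despite keeping the promoter. Either design transforms the vertebrae, so your phenotype offers no reassurance. Missing elements in exon 1 or the first intron may be responsible, but this is unproven, and it is not a general rule for other genes.

Confirm your breakpoints and check which allele each picture shows. Add "no specific staining" to the sheet, and hold off on finalizing it. Stain roughly five heterozygotes for up to 24 hours with wild-type littermates and a reliable lacZ line. Assay Hotair RNA in wild types of the same age.

If the control turns blue and the RNA is detectable while your heterozygotes stay white, suspect the allele. Use in situ hybridization or an exon 2 line for expression, and keep yours for the skeletal work. If the RNA is absent too, recheck staging and try other ages.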